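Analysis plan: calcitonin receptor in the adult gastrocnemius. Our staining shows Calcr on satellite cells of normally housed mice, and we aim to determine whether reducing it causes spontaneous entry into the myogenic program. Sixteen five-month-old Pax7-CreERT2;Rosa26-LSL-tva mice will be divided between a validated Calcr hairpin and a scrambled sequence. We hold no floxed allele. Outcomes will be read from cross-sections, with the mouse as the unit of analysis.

Three days after tamoxifen, we will start three consecutive daily tail-vein doses of concentrated mCherry-shRNA RCAS. This schedule can transduce sufficient cells despite the vector's bias toward mitosis, so we will omit injury, which would activate both groups. Because reproducibility across laboratories is mixed, a pilot must confirm countable labeling. Three weeks after dosing, control mCherry+ single cells should be more than 95% Pax7+ and less than 5% MyoD+. Increases in both the MyoD+ fraction and mCherry+ fibers per mCherry+ single cell will indicate that transduced cells have left quiescence.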